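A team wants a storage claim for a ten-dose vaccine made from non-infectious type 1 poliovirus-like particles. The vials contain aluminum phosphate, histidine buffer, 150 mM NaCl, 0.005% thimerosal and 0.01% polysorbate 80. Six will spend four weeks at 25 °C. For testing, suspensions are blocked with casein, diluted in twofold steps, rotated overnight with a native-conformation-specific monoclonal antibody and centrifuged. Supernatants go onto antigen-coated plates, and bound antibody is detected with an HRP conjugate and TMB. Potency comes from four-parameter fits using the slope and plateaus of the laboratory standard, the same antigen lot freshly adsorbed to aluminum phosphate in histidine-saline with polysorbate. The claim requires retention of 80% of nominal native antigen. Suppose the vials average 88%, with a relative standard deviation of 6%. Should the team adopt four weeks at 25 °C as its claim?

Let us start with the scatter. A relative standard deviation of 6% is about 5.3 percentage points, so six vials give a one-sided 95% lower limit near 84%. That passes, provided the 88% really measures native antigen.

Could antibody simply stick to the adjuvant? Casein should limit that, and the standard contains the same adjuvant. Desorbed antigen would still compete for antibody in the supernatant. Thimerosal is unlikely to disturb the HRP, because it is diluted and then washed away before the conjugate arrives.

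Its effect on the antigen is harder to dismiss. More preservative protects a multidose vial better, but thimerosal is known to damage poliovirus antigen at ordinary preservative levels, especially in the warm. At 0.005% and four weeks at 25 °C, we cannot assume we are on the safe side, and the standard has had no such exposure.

If it can damage antigen in the vial, what about the antigen on the plate? Thimerosal is soluble, so it spends the night with the antibody, stays in the supernatant and reaches the coating before any wash. Harm to either reagent would reduce the colour, which this assay reads as more native antigen. The standard would escape that effect, and all six vials would share it, so their agreement cannot reassure us.

This shows that a false pass is possible, but cannot tell us whether the diluted preservative is strong enough. Only experiment shows, on limited evidence so far, that this formulation strength can lower the maximum signal and change the slope even without heating. The cause is still only suspected, and the size of the potency bias is unknown.

We should not adopt the claim yet. We should reassay the vials beside an unstressed, freshly prepared reference of identical formulation, including 0.005% thimerosal, diluting both alike and using that reference's slope and plateaus. Matching could hide immediate damage by the preservative, so we should also run the preservative-free standard and antigen-free formulation to help separate that loss from interference. We can adopt four weeks at 25 °C if the lower confidence limit then stays above 80% of nominal.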